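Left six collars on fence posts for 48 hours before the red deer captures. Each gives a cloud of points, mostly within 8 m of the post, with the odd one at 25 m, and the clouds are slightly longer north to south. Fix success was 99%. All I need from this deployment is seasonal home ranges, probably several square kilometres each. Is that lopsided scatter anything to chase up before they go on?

No, that's normal, and I'd put them on. Satellite geometry commonly makes GPS error slightly larger in one direction, and even 25 m is negligible against ranges of several square kilometres. Your 99% fix success is excellent, though expect somewhat lower success and more scatter on deer under trees.

Before the captures:

- Confirm that each collar has its deployment schedule loaded. A fix every one to two hours is plenty for seasonal ranges.
- Check the VHF beacons, mortality alerts and any drop-off dates.
- Save the post data as your estimate of location error.

Note each fitting time, so you can exclude the test fixes and the first few days after capture from the home ranges.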